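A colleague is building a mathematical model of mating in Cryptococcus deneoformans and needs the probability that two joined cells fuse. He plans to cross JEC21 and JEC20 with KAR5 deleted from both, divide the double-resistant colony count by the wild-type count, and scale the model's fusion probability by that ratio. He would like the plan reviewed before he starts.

This ratio would build a false defect into the model. These mutants give roughly a third as many colonies, yet their tube-joined cells fuse at about the normal frequency. He should label one parent with Nop1-GFP, run mutant and wild-type crosses together on V8, and score about 100 joined pairs each at 24 hours. The colony deficit should not become a death rate either, since it could reflect reduced pairing or later loss. Set the fusion parameter from the fraction of pairs with fluorescence in both cells.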